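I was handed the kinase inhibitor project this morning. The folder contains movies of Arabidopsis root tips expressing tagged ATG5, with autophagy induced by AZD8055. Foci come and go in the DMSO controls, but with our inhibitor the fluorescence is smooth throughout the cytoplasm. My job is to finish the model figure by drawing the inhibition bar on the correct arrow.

Where can I honestly put that bar? Free ATG5 and ATG5 stuck on countless minute membranes would give me the same movie. I need detergent-free fractions from roots given the identical dose and timing. I'll probe input, supernatant and membrane pellet for ATG12–ATG5 and ATG18, then calculate (target/PIP2;7 in treated pellet) ÷ (target/PIP2;7 in DMSO pellet), with PIP2;7 correcting for membrane recovery. A urea gel will separately show lipidated ATG8. Values well below one with stable inputs would implicate recruitment or retention. Values around or above one, with less lipidation, would move my bar past membrane association.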